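A detergent wash of intact staphylococci yields more of their surface peptides, the phenol-soluble modulins, than the same detergent does after the cells are broken. Possibly the peptides cling to spilled proteins or lipids and leave when the debris is spun out.

My other reading concerned vimentin, a structural protein that zinc gathers into large bundles. These are obvious by light microscopy, yet electron microscope grids look nearly bare, probably because bundles attach badly or wash away. In both cases, preparation seems to dispose of the thing being sought.

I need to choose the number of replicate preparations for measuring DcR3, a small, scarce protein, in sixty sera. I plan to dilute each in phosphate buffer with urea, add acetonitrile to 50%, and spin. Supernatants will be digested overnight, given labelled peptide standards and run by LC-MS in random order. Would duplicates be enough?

I too will be measuring only what survives preparation, and a consistent loss repeats in every replicate. My pellet is the debris or the grid washings. Any DcR3 in it lowers both duplicates, and standards added afterwards cannot tell me. I could mistake agreement for accuracy.

So the recipe comes first. Buffer makes small proteins precipitate at lower acetonitrile percentages, though nobody knows why, and 50% leaves excess albumin. Water with 60% separates them. Urea can go, since acetonitrile partly denatures proteins and urea may keep albumin dissolved. I'll use 50 µL serum, 50 µL water and 150 µL acetonitrile, and measure recovery by spiking intact DcR3 before and after precipitation. Then I'll set the replicate number from the scatter among independent preparations.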